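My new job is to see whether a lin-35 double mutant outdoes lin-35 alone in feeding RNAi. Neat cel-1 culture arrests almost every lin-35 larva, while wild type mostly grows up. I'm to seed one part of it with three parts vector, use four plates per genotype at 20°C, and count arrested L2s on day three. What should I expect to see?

This plan treats a nearly universal response as evidence of a generous dose. Yet everyone can clear a hurdle by a hair. When that happens, taking away a little of the stimulus takes away most of the response.

Wild type's escape suggests that lin-35 probably loses only just enough cel-1 activity to arrest. At quarter strength, then, I expect next to no arrest in lin-35, and quite possibly none in the double. Eight plates of growing worms would tempt me to write "no enhancement" without having tested it.

Even 67% cel-1 culture can give only about 5% arrest in lin-35, so 25% may be nearly threefold too dilute. That number is too thinly supported to adopt untested. I'll first run density-matched mixtures at 100%, 85%, 75%, 67% and 50%, and keep the strongest that arrests about 5–20%. As I'm looking only for a rise, that is baseline enough for comparing the double with both singles on one batch.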